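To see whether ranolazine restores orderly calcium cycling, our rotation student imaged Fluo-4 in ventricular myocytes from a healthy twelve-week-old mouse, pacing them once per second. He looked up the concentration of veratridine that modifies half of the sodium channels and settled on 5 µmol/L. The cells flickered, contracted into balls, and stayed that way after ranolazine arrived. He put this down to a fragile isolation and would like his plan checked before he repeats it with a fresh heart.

Fresh cells will probably suffer the same irreversible calcium overload. Beating myocytes can accumulate sodium through very few modified channels, so half-maximal channel potency can overstate the dose they need at least a hundredfold. He should try about 20 nmol/L, expect transients between stimuli within minutes, and count them in continuous recordings. Since evidence for that exact value is slim, he should reduce it if hypercontracture threatens and increase it slightly if nothing happens. Ranolazine can be tested once extra events persist in cells that last the entire experiment.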